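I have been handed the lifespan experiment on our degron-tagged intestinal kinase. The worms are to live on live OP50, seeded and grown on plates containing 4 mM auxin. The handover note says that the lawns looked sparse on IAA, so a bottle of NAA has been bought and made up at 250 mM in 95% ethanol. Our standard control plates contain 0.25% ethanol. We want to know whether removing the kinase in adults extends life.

I shouldn't expect that bottle to fix the lawns. At 4 mM, both free acids from ethanol seem to support poorer growth than the potassium salt, K-NAA, from water. Less food could itself change lifespan, and I would credit the kinase. The evidence is only qualitative and doesn't separate solvent from acid form, so I'll check with identically seeded plates: plain, ethanol, IAA, NAA, K-NAA, and K-NAA plus ethanol.

I'll make 250 mM K-NAA in water and add 16 mL per liter to agar at about 50°C, or 4 mL if imaging shows that 1 mM clears the kinase. Its control is a plain plate. The free acids need a control with 95% × 4 ÷ 250 = 1.52% ethanol, six times our standard.

I can't simply switch and forget IAA, though. The two can give different phenotypes, and neither reliably wins. I'll pilot survival on both, with solvent controls and untagged worms, supplying equal amounts of concentrated bacteria if the lawns differ. Until then, I won't believe a small extension or a lack of one.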